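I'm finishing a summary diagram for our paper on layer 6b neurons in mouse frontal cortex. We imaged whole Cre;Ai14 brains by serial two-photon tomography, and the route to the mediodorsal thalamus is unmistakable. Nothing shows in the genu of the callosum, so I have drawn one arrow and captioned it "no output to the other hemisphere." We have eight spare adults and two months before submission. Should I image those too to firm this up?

Use those mice for viral tracing instead. More Ai14 brains would repeat the same blind spot: the reporter can show massed thalamic fibers and still lose a whole pathway of fine ones.

This week, inject one hemisphere with a strong Cre-dependent label, starting from 200 nL of AAV2-CAG-Flex-ArchT-GFP. Divide the animals between medial frontal and motor sites, with large injections at each, because small ones can mislead when negative.

After three to four weeks, check that the green somata are all reporter-positive layer 6b cells on that side. Green branches opposite must then be incoming, which bilateral red labeling could never establish. Search the mirror-image cortex section by section, and the genu too. An empty midline is no reason to stop.

Add an arrow if you find branches. Otherwise, caption it "contralateral axons not detected" and give the areas and injection sizes. A firmer claim deserves independent single-axon tracing. Too few lines have been checked for me to give you odds, but this will test yours.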